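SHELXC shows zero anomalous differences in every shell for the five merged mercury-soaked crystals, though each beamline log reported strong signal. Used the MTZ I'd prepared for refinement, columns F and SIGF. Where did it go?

It was averaged away when the refinement MTZ was made. F and SIGF hold one mean value for each Friedel pair, so SHELXC has nothing to subtract. Exactly zero in every shell points to missing information, since even a failed soak would give noisy differences.

Run mtzdump on that file and on the original scaling output, looking for I(+) and I(-), or F(+) and F(-), with their sigmas. If they survive, export those columns with mtz2sca. Otherwise, rescale the five unmerged data sets in AIMLESS with ANOMALOUS ON and OUTPUT POLISH UNMERGED, or in XSCALE with FRIEDEL'S_LAW=FALSE and MERGE=FALSE. You shouldn't need to reintegrate. Unmerged input is preferable because SHELXC can then report the half-set anomalous correlation.

Give SHELXC the new file on the SAD line, along with the cell and space group. Expect d''/sig well above 0.8 at low resolution, and cut the SHELXD search where it drops to about 1.2, or the correlation to about 30%. Start with roughly one mercury per free cysteine and 1,000 trials, then test both hands in SHELXE.

If the signal returns but is weaker than the logs suggested, check for consistent indexing and compare the crystals individually, because mercury occupancy varies between soaks. Drop late frames too, as mercury sites are radiation sensitive. The best single crystal may phase better than all five.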